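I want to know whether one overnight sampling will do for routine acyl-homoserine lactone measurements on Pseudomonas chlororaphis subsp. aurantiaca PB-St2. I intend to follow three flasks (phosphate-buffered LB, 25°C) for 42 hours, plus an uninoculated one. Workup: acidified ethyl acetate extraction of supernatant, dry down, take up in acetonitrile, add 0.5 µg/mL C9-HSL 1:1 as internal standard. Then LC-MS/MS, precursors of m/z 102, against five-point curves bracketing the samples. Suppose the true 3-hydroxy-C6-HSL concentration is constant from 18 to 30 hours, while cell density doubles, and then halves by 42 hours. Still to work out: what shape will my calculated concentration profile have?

I'll follow a molecule of 3-hydroxy-C6-HSL from the flask. It is small and polar and crosses membranes readily, so doubling the cells, which occupy a tiny fraction of the volume, hardly changes its share in the supernatant. Any ring opening during growth is already included in the stated true concentration. After sampling, it waits briefly in buffered liquid, then enters acidified ethyl acetate, is dried and is dissolved in acetonitrile. None of these steps should open much of it, provided supernatants are extracted promptly.

Some molecules will stay in the aqueous layer, and C9-HSL arrives too late to correct for that. But the fraction recovered depends mainly on solvent volumes and partitioning, which stay the same across samples. This lowers the whole curve without bending it. Later extracts could also suppress ionisation differently, but hiding a halving would take a twofold change relative to the standard, which seems unlikely after extraction and chromatography of such similar broths.

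At the detector, my molecule is measured against C9-HSL, so I wonder whether the bacterium contributes any of its own. The uninoculated flask couldn't tell me. If native C9-HSL rose with cell density, it would create a false decline. Yet the spike is 0.25 µg/mL after mixing, about 1 µM, and even a 10% distortion would need roughly 0.1 µM extra in the vial. This species mainly makes short, even-chain signals, and odd-chain products should be traces at most. One unspiked late extract would confirm that.

I expect the calculated profile to be flat from 18 to 30 hours and then fall to about half by 42 hours, since nothing in the calculation divides by cell density. One overnight sample, taken consistently within that window, say at 20 to 24 hours, will do for this compound under these conditions.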